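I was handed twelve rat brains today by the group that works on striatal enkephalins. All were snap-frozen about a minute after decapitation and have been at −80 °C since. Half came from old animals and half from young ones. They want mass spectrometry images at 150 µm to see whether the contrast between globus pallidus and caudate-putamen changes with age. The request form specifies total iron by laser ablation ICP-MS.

Is freezing alone enough here? If I were mapping their enkephalins, I would want the brains heated to 95 °C while fresh, because peptidases outlast freezing and cut those peptides apart. But the form asks for total iron. Cleaving a protein leaves its iron in the tissue, and the plasma atomizes everything anyway. Heating would offer nothing and would slightly deform the anatomy.

These brains are suitable as they are. I will cut cryosections with a clean nonferrous blade, ablate them alongside matrix-matched standards, and compare the two regions across ages as usual.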